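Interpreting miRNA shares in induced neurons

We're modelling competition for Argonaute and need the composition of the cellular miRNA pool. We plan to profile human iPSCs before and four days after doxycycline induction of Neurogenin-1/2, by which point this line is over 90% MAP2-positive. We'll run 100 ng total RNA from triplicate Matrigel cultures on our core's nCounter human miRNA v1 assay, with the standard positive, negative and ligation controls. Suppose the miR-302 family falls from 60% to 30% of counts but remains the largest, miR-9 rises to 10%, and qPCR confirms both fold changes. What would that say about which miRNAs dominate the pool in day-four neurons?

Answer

Start with what has to happen for a miRNA to become a count. It must survive extraction, anneal to a bridge, be ligated to a tag and then hybridise to its probes, and any species missing from the v1 panel never enters the denominator.

Leftover iPSCs could contribute some miR-302, but with over 90% of cells MAP2-positive, they would need a very disproportionate miRNA content to explain the result. Argonaute-bound miRNAs can last for days, so carryover within the young neurons is quite believable. Total RNA also includes unloaded molecules, although most mature miRNA is protected by Argonaute, making it a reasonable first approximation for your model.

The conversion into counts is harder to dismiss. Ligation and hybridisation efficiencies depend on sequence, and tagging depends on the exact 3′ end, so trimmed or tailed isoforms can be missed. Equal amounts of two miRNAs can therefore give very different signals. The standard controls show that the chemistry worked, without measuring each target's response. Summing the similar miR-302 members may add some cross-hybridisation as well.

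Your qPCR agreement doesn't resolve this, because a constant efficiency cancels when you compare one miRNA across days, but remains when you compare different miRNAs within a sample. A mere threefold advantage for miR-302 over miR-9 would turn equal abundance into your 30% and 10%. Worse, a poorly detected neuronal species, with miR-124 an obvious candidate, could be the most abundant of all while looking minor.

I would read the result as good evidence that miR-302 falls and miR-9 rises, with the dominant miRNA still undetermined. I'm confident of that limit, though miR-302 could turn out to lead. Before fitting Argonaute competition, measure the composition by small RNA sequencing with randomised adapters, which also captures isoforms and off-panel species, and calibrate it with an equimolar synthetic pool containing your leading candidates. Those corrected shares are the ones to put in the model.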